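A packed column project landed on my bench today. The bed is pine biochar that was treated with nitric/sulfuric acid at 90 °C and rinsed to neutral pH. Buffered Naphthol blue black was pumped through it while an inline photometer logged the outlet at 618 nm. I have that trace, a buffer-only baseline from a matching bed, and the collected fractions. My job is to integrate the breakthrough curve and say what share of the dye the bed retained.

Integration assumes that dye leaving the bed has the same spectrum as dye entering it. Char oxidized this hard can keep shedding brown fragments after rinsing, and these can push the dye band about 35 nm toward the red. My photometer would mistake the lower signal for retention. Subtracting the baseline would remove the fragments' color while leaving their effect on the dye. Binding is only the inferred explanation, but I can test for the interference directly.

1. I will collect dye-free effluent from a matching bed at the same flow and pH, and spin out any fines.
2. I will scan the feed and the early, middle and late fractions, subtract the corresponding effluent spectra from the fractions, and compare peak position and shape.
3. I will add known dye concentrations to the dye-free effluent and compare the corrected response with buffer standards.

If everything agrees within replicate scatter, percent retention is 100 × (dye fed − dye eluted)/dye fed, allowing for liquid still in the bed. If the band shifts, I will report the shift without a percentage. Retuning the detector would not help, because free and bound dye may absorb differently. I would need chromatography validated by spike recovery.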